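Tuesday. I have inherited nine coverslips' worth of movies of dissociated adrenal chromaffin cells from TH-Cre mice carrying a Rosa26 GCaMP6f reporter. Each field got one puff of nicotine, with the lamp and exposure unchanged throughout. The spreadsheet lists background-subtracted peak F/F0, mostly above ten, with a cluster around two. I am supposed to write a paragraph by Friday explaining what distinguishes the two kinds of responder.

My first impulse is to blame high resting calcium, since the ratio should remove expression. But high calcium would make those cells bright, and I haven't looked at their baselines.

The ratio I measure should be 1 + (R − 1) × G/(G + A), where R is the true fold change, G is resting GCaMP fluorescence and A is autofluorescence. TH-Cre labels unevenly even with Rosa26, and barely fluorescent cells can read about sevenfold low. That could cover my whole gap.

So I will start by plotting peak ratio against background-subtracted F0, then compare time to peak, half-width, noise and bleaching. If the small responders are dim and noisy with ordinary timing, weak expression is my leading explanation. Matching baselines or altered timing would send me back to physiology.

If they are dim, I will give counts, amplitudes and kinetics separately for low and high basal fluorescence, claiming nothing about calcium entry. The autofluorescence account is untested, so I should request GFP and tyrosine hydroxylase staining and measure reporter-negative cells. I will also suggest Sox10-Cre for more uniform future cultures.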